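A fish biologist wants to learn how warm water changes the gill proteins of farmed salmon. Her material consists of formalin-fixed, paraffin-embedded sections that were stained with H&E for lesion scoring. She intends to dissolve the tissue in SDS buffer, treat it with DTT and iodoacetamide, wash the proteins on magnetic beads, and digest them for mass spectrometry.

**1. What does her plan risk?**

She could lose up to four fifths of her peptides, probably because eosin is present during reduction and alkylation.

**2. What should she do instead?**

She should perform SP3 clean-up first, binding proteins in about 70% acetonitrile and washing with 70% ethanol twice, then acetonitrile. Reduction, alkylation and digestion follow in ammonium bicarbonate.

**3. How can she tell whether it works in gills, where it is unverified?**

She should measure peptides from equal stained and unstained areas under both orders. Cleaning first should make the two yields roughly match.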